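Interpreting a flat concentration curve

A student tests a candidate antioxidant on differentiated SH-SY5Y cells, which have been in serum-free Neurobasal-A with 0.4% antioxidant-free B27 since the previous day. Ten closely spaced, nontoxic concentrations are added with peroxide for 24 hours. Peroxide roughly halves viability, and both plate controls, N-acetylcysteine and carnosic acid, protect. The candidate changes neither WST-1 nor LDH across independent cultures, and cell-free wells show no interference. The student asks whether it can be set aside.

It can, once the ordinary analysis is complete. A negative in this assay deserves a retest when it comes only from DMEM with 1% serum. That medium can mask protection by a compound such as carnosic acid while still letting N-acetylcysteine work. These cells, however, were already in Neurobasal-A with antioxidant-free B27, the medium in which such a retest would be done. Rescue by carnosic acid confirms that the assay responded as intended. Adding a second medium is unnecessary for this decision.

For each readout and concentration, calculate percent protection as 100 × (candidate with peroxide − peroxide alone) / (vehicle − peroxide alone). Average the replicate wells within each culture, then calculate confidence intervals across the independent cultures. Provided those intervals exclude an effect large enough to pursue, report that no protection was detected and move to the next candidate.

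As with any cell assay, the report should state the concentration range, differentiation state, medium and injury level. The conclusion covers peroxide injury in these cells and makes no prediction about primary neurons or other insults.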